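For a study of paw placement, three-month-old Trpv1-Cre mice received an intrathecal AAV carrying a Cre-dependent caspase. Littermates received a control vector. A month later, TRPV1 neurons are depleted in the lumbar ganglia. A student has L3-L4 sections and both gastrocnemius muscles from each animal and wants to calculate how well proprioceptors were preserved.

Count lumbar parvalbumin/Runx3 neurons and innervated gastrocnemius spindles as usual. This follows from how the cells die: killing requires Cre and the caspase construct to be present together. An inherited construct would meet Cre in embryonic back proprioceptors, making thoracic ganglia, back muscle and median motor column checks necessary. This construct arrived at three months, long after that transient expression ended, so embryonic history cannot select its targets.

The existing samples therefore suit the question. For each measure, calculate:

Surviving fraction = mean ablated count ÷ mean control count.

Values near one, with narrow confidence intervals, support preservation.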